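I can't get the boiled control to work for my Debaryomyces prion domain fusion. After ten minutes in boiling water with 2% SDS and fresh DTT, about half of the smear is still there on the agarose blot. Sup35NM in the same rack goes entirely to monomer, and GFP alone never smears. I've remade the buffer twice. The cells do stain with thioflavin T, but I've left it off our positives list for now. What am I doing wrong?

Probably nothing. Sup35NM melting in the same rack shows that your buffer and heating work, so your domain most likely forms polymers that partly survive boiling SDS, as some amyloids do. A positive doesn't have to collapse to monomer. Given the thioflavin T staining, I'd list it as an amyloid positive, provided GFP-only cells don't stain.

If you still want a fully denatured control, use chemical denaturation:

- Pellet the aggregates at about 100,000 g for 30 minutes and resuspend in 50 µL of 90% formic acid in a hood. Leave for 30 minutes at room temperature, dry completely, and boil in sample buffer. If the dye turns yellow, add a little Tris base.
- Alternatively, use 6 M guanidine thiocyanate for an hour. Remove it by methanol and chloroform precipitation, because guanidine precipitates SDS.
- Run equal amounts of unheated, ten-minute boiled, thirty-minute boiled and chemically treated material, alongside Sup35NM. Detect with anti-GFP, since these treatments destroy fluorescence.

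If the smear disappears and monomer increases, you have very stable noncovalent polymers and a working control. If both vanish, suspect sample loss. A smear that survives both chemicals suggests covalent modification, so test for ubiquitin after a GFP pulldown, or for glycosylation with Endo H.

Record the heat resistance as a property of this candidate, and move it on to your heritability test. For your other constructs, keep running unheated and boiled pairs and count a smear in either lane, since some resistant amyloids enter the gel only after boiling.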